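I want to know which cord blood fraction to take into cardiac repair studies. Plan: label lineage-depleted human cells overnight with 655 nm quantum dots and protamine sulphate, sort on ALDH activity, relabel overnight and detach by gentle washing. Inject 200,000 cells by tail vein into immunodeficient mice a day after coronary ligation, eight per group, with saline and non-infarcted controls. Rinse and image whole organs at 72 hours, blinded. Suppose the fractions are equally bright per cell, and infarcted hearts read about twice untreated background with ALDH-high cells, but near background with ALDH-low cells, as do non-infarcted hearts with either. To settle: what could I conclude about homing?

I'm imaging dots, so I first wonder whether they could arrive without cells. Protamine also aggregates dots and sticks them to membranes, gentle washing could leave some behind, and an infarct has leaky vessels and phagocytes. But ALDH-low cells get the same relabelling and washing, and their infarcted hearts stay near background. Free dots would explain the result only if carryover were much greater in one fraction, which equal brightness gives me little reason to expect. Those dark hearts also argue against infarct autofluorescence.

Could the handling favour one fraction? Two nights in culture with protamine might stress ALDH-low cells more, and gentle detachment leaves the stickiest cells behind. Erasing a real signal would take substantial, selective loss or damage. I'd count viable, unclumped cells at injection, but nothing here suggests such a loss.

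I'd conclude that ALDH-high cells, as prepared, preferentially home to or are retained in the injured heart at 72 hours, and I'd take that fraction forward. Near background means that ALDH-low cells are below detection, so twice background doesn't mean twice as many cells. Staining sections for a human marker would confirm that the dots remain in intact donor cells, while repair needs its own functional study.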